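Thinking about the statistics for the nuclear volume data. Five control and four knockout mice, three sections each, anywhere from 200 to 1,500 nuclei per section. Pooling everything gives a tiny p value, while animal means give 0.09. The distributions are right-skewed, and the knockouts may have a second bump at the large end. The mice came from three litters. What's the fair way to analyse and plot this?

Treat the mouse as the experimental unit, so your sample is five versus four. The pooled p value is invalid because nuclei from one animal aren't independent. The 0.09 is much closer to the truth, and leaves the question open.

1. Check the segmentation first, blind to genotype. Merged neighbours can produce a bump at twice the usual volume, so inspect a sample of the large objects. Exclude nuclei cut by the stack edges, remembering that this removes large ones preferentially in thin sections.

2. Log-transform the volumes to handle the skew. Average within each section, then across sections, to get one value per mouse.

3. Fit a linear model to those nine values with genotype and litter as fixed effects, since three litters are too few to estimate a random effect well. Adjustment helps when litters contain both genotypes, but if none does, you can't cleanly separate genotype from litter. Back-transform the result and report the percentage difference with its 95% confidence interval.

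4. Examine the bump separately, because an average can hide a change in a small subpopulation. Calculate each mouse's fraction of nuclei above one cutoff, such as the average control 95th percentile, and compare those nine fractions. Label this exploratory, as you spotted it in the data.

5. Plot one density curve per mouse on a log axis, each normalised to the same area, to show whether all four knockouts have the bump. Beside it, show the nine mouse values, coloured by litter, with section values faintly behind.

A mixed model with sections nested within mice is a good alternative if you have section-level covariates such as region. Use Kenward-Roger or Satterthwaite degrees of freedom, and expect a similar answer. Choose the main analysis before running either.

If the bump is real, check whether integrated DAPI intensity doubles in those nuclei, which would suggest G2 cells or polyploidy. To firm up the result, plan a new littermate cohort, since more nuclei will add very little.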